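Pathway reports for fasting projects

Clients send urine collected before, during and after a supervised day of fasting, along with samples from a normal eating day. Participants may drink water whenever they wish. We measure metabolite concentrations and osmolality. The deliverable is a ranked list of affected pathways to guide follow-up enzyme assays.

1. Decide which metabolites can be normalized before running enrichment. Fasting can shift urine dilution, and all fixed readings divided by osmolality then move together, which can resemble a coordinated pathway.

2. Verify assignments and fits in the least concentrated specimens, and count readings beneath the quantification limit at every time on both days. Withhold broadly unreliable compounds, because a reported number may be only noise.

3. Retain and mark the occasional low value. Use censored methods for nondetects, and disable automatic constant filling, which creates more fixed readings.

4. View raw concentration versus osmolality on a log-log plot, both pooled and within day and time, since real responses can distort the pooled trend. Accept slopes near one, and document and remove compounds that stay level. This screen has not been benchmarked, so rerun the ranking with and without borderline compounds.

5. Model log(concentration/osmolality) for accepted compounds and use them as the enrichment background, since only they could become hits.

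6. Compare the leading pathways' members with the time course of 1/osmolality. A close match warrants another look at the peaks before anyone orders assays.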